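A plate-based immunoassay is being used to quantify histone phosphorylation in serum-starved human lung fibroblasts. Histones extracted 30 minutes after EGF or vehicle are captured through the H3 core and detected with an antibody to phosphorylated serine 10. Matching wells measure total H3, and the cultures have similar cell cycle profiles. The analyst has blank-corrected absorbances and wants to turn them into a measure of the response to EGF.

Let P be the fraction of tails carrying S10ph alone, and D the fraction carrying both S10ph and dimethylated lysine 9. Considering these two forms within the linear range, the conventional signal normalized to total H3 is

C = a(P + eD),

where a is the assay's gain and e is its relative recognition of the dual mark. Stimulation therefore gives

ΔC = a(ΔP + eΔD).

For many antibodies, e is nearly zero. In starved fibroblasts, EGF raises D with little detectable change in P. Both terms then vanish although phosphorylation has increased. A phosphatase control still passes, because it removes P.

Recovering the response requires a second normalized signal, M = bD, from an H3K9me2S10ph antibody with gain b. Verify that it binds only its target among unmodified, K9me2, S10ph and K9me2S10ph peptides. Then

M(EGF) / mean M(vehicle) = D(EGF) / mean D(vehicle).

Measure C in parallel wells and report its fold change separately. Because a and b are unknown, the signals cannot be added or compared. Laboratories disagree on how general this pattern is, so use both readings to test it in your extracts.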